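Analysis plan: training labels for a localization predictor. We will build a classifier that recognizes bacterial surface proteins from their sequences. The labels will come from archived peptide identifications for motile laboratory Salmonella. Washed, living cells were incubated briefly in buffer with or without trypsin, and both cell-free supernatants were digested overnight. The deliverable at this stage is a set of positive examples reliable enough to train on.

Soluble exported proteins such as FlgM can be recovered with trypsin yet go undetected in a fully digested control, because the protease can change what is released or recovered. Labeling every trypsin-only hit positive would therefore teach the classifier to confuse secretion with surface location. Before comparing treatments, we will annotate each protein as surface-anchored, secreted or cytoplasmic. Positives will come only from the anchored class. Secreted proteins found only with trypsin will be marked "protease-dependent recovery" and withheld from training unless independent evidence establishes their location.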